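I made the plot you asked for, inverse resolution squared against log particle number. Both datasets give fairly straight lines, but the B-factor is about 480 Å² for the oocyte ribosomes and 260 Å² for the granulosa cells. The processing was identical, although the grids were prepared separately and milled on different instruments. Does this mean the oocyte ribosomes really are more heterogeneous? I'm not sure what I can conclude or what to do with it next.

Not on this evidence. The oocyte data improve more slowly with added particles, but the B-factor combines heterogeneity with image quality and alignment error, and cell type is confounded with preparation and instrument. My first bet is lamella quality, especially as oocytes are harder to freeze.

I'd check in this order:

1. Compare thickness, vitrification, tilt alignment residuals and CTF fits, then replot using matched tomograms. If the gap shrinks, that part was technical. Check cryoprotectants too, since higher concentrations reduce contrast and impair alignment even when the ice looks perfect. If the oocytes had more, test lower concentrations and keep the lowest that reliably vitrifies, though cells this large may leave little room to reduce it.
2. Refine equal numbers of particles at different depths from the milled surfaces. Damage can extend roughly 30 to 60 nm, so if shallow oocyte particles suffer disproportionately, exclude them and polish more gently.
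3. Classify both sets and replot a shared state with a large-subunit mask. If that closes the gap, heterogeneity becomes plausible. If even the rigid core stays worse, suspect signal quality or false picks.

Use several random subsets per point and fit over the same particle range, away from Nyquist, to see how uncertain the slopes are.

If it remains unclear, freeze both cell types in the same medium, with enough cryoprotectant for the oocytes, then mill and image them together. For now, report the B-factors as measures of overall data quality, and extrapolate the oocyte line to see whether your target resolution needs a realistic number of particles.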